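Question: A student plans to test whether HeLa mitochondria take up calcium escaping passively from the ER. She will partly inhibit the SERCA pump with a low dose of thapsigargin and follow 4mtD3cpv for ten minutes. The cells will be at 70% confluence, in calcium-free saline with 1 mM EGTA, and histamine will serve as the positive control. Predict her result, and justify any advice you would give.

Model answer: Store depletion would ordinarily raise concern about calcium entry from outside, but the EGTA bath excludes that.

More important is that she is inferring a small flow from a change in level. A flow that is mostly offset by removal shifts the level only slightly, and a reporter whose working range is centered much higher may show nothing.

Her remaining pumps will clear much of the escaping calcium. The matrix may stay near 0.1 µM, well below the sensor's Kd of about 0.6 µM. I would predict a clear histamine response but possibly a flat thapsigargin trace, inviting a false conclusion of no uptake.

This is an extrapolation from H9c2 cells, where 4mtD3cpv detects ATP responses yet misses the slow TRPV1 leak evoked by 10 µM resiniferatoxin. Mito-R-GECO1 detects that leak, probably helped by its higher affinity. She should use it too, comparing both sensors on sister coverslips, and record from the moment of addition, since the H9c2 rise gives way to a fall within 30 minutes. Brightening beyond vehicle, with confirmed ER release and unchanged matrix pH, would show that a flat FRET trace was a false negative.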